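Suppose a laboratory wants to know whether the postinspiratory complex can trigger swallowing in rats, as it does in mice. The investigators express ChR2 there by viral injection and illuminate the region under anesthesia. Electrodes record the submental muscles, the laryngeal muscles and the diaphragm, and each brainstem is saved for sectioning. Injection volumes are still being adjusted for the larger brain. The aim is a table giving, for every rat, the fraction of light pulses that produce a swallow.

It seems natural to count a swallow whenever both throat channels fire, assuming that a poor injection will simply leave the submental muscles quiet. Yet sparse, uneven expression can drive both groups with the larynx peaking first, perhaps because the swallow pattern generator is only partly engaged. The following procedure separates this imitation from swallowing.

1. Give each rat water to establish its normal sequence. If it does not swallow, check whether anesthesia is too deep.
2. Apply about 25 pulses at each of five durations between 40 and 200 ms, spread over the breath. Swallows come most readily in inspiration and early postinspiration, so failures in late expiration mean little.
3. For each response, calculate lag = laryngeal peak time − submental peak time.
4. Note whether activity continues after brief pulses. Fit burst duration against pulse duration separately for each rat and response pattern.
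5. Assign one of four classes. A **swallow** has positive lag, outlasts brief pulses and has a slope near zero. An **atypical mixed response** has clear bursts on both channels, negative lag and positive slope, and remains within the pulse. **Laryngeal activation** also follows the pulse but is mainly laryngeal. **No response** completes the set. Flag doubtful trials, since laryngeal activation can include some submental activity.
6. Confirm that these rules accept the water swallows. Do not demand equal size, because true light-evoked swallows may be about a third shorter, with half the submental amplitude.
7. Count transfected neurons on each side without seeing the physiology. Compare response class with total and asymmetry, and present atypical animals separately.

The atypical class matters most. Merging it with swallows overstates their probability, and merging it with laryngeal activation conceals the failed coordination.

This expectation rests on limited evidence from anesthetized mice and supplies no cell-count cutoff. To test it in rats, and help distinguish imbalance from sparseness, compare one-sided with two-sided illumination in well-transfected animals.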